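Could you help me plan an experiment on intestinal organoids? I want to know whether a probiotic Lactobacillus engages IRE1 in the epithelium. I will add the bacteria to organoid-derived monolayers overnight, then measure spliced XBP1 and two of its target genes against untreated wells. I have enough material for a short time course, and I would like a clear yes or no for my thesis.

Your RNA measurements could give you a convincing yes, but they cannot give a convincing no. Splicing needs both cleavage and ligation, and IRE1 also has outputs that bypass XBP1. In a human epithelial line infected with Salmonella, it can be phosphorylated and signal to JNK while splicing and target genes stay level. Reports from different labs are mixed, and organoids with a probiotic may behave differently, so treat this as a possibility to test.

Spend your spare material on paired RNA and protein samples at roughly 1, 4, 8 and 20 hours, each with an untreated partner. Repeat the experiment three times independently, with tunicamycin as a positive control. Blot for phospho-IRE1, normalise to total IRE1, and plot that beside splicing.

Should both increase, you can rely on splicing under these conditions. Should phosphorylation increase alone, use knockdown to confirm the band and see whether phospho-JNK depends on IRE1, then describe each finding separately. Write "no detectable activation" in your thesis only if both stay level while the controls respond.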